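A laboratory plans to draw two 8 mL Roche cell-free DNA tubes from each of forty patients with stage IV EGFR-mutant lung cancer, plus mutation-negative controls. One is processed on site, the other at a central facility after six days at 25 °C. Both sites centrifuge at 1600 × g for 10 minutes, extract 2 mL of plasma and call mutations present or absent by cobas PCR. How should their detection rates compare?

The cobas signal comes from mutation-selective amplification of short EGFR sequences, so a call depends mainly on how many amplifiable mutant copies reach the reaction. For the central site to detect fewer mutations, storage would have to destroy those copies or release enough normal DNA to interfere with their detection.

In an ordinary EDTA tube, six warm days would be a real concern because white cells break down and release genomic DNA. Your Roche tubes are designed to prevent that. They stabilise the cells and chelate the metal ions that many nucleases need, and six days at 25 °C is within their intended range of about a week at room temperature. Modest leakage would lower the mutant fraction without removing mutant copies, and a selective, present-or-absent assay tolerates that well. A patient with several hundred copies per mL would need to lose most of them, or suffer extensive cell lysis, to turn negative. Neither is likely here, although a small change could tip a sample already at the detection limit.

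Storage is also unlikely to create a signal. If no tumour DNA were present, you would see the EGFR internal control amplify with no mutation called. DNA from white cells should be wild type at these positions, and your mutation-negative controls check for nonspecific amplification. Some stage IV patients shed too little DNA and will give that same negative pattern, but this affects both of their tubes.

With the same spin, plasma volume and assay, you should get essentially the same detection rate at both sites. As a rough estimate, each might detect mutations in 70 to 85% of the forty patients, with controls negative and perhaps one to three discordant pairs near the detection limit. Just make sure transport holds the stated temperature.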